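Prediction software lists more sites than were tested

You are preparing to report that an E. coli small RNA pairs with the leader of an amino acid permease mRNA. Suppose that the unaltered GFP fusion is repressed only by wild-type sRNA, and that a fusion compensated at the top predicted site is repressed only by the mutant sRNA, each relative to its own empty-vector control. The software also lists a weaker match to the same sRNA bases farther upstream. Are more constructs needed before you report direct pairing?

No further constructs are needed. A second match matters when rescue fails. With one plasmid-expressed OxyS mutant and nusG translational reporters, for example, compensation at the best site leaves the mutant inactive and the wild-type slightly active, and specificity changes over only after both matches are compensated. In that kind of situation, you would alter the sites individually and in combination before dismissing pairing.

Your compensated fusion, however, already responds to the mutant alone, and your unaltered fusion to the wild-type alone. Each mutation breaks regulation, and putting the two together restores it. There is no failed rescue to explain and no leftover wild-type repression to trace. This clean switch establishes pairing whatever else the software lists.

Present fold repression for both fusions with both sRNAs, keeping each fusion's empty-vector signal as its baseline. You can mention the upstream match as an untested prediction. Report direct pairing at the site you compensated, and go ahead with the constructs you have.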